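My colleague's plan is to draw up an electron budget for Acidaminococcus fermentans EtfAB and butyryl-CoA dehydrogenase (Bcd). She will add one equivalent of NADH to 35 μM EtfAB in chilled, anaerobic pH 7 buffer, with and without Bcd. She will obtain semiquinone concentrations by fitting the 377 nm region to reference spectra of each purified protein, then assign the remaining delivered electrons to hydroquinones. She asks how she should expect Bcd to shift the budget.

Fitting with free-protein references is the usual approach, but it assumes that the spectra are unchanged by mixing, and here it could undercount the radical. Every electron missed would then be wrongly booked to hydroquinone.

She should expect Bcd to increase the semiquinone share, to about one radical per EtfAB, even though 377 nm will barely move. Binding probably weakens the radical's absorbance, although hydroquinone formation and NADH consumption may explain much of the flat trace. I recommend these steps.

1. Titrate EtfAB anaerobically with dithionite until its 377 nm peak is maximal.
2. Record that sample, Bcd and their mixture at the same working concentrations. Compare the mixture with the sum of the other two. It can fall short by about 5%, which is a change in total absorbance and cannot serve as a correction factor for yield.
3. Repeat with oxidized EtfAB. A change here too means that the effect is not specific to the radical.
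4. If only the semiquinone mixture changes, compare it with equally concentrated, unmixed semiquinone by electron paramagnetic resonance (EPR). A lower count means radical loss. An equal count points to an optical effect without identifying the flavin.
5. Freeze matched NADH endpoints with and without Bcd. Record EPR spectra at 130 K under identical, nonsaturating conditions.
6. Convert the double integrals to concentrations using dithionite-titrated semiquinone standards of 5, 10, 20, 40 and 80 μM.
7. Replicate both endpoints, since the size of the gain is uncertain.
8. Starting from fully oxidized proteins, with no other acceptor, calculate [hydroquinone] = (2 × [NADH consumed] − [semiquinone])/2.

Ordinary fitting would be acceptable if mixed and summed spectra agreed for all relevant redox states and the trace were not unexpectedly flat. Given the trace she is likely to get, she should build the budget on the EPR counts.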